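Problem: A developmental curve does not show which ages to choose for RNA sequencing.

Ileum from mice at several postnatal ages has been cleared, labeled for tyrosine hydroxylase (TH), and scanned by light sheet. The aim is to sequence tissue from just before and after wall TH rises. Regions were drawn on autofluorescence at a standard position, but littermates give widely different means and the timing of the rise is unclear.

Possible cause: The regions may contain different layers. Outer muscle can detach with the myenteric plexus, leaving submucosa that passes for a normal surface even in micrographs. This removes signal. Meanwhile, outlines made with TH hidden can include intense mesenteric bundles, which add signal. Either could shift the apparent rise.

Remedy: Rebuild the regions, blinded to age, before choosing time points.

1. Generate whole-segment 3D surfaces from autofluorescence and TH. Examine the full circumference for edges where muscle ends.
2. Retain only areas with complete myenteric and submucosal plexuses, consulting slices when unsure. Dim but structurally sound wall stays. Discard specimens that are damaged throughout.
3. With TH displayed, delete bundles that approach from outside. Avoid thresholding them, which risks deleting plexus too.
4. Remove lumen and mucosa, sum the original TH inside the mask, and divide by mask volume.

Verification: The size of these errors is not established, so plot the curve before and after correction and compare excluded fractions across ages. If scatter persists, check intestinal position, which can change brightness about twofold, and staining batch.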